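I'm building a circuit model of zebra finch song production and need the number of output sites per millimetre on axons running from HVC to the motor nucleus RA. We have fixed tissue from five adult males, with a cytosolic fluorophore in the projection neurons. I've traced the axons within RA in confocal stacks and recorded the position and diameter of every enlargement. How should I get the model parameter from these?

Most people would keep enlargements above some diameter and call each an output site. But a large enlargement may contain only mitochondria, and no cutoff recovers synapses on unswollen axon. A mouse correction factor won't rescue the count either. Even in mice, estimates are sparse and differ between labs, with pathway and method still entangled, so test what holds in your birds.

1. Keep your scoring rule fixed and compute N/L, enlargements per millimetre.
2. Match a subset of those axons in volume electron microscopy, registering on vessel branch points.
3. Divide synaptic enlargements by all enlargements examined to get p.
4. Search the shafts too. Divide optically detected presynaptic sites by all presynaptic sites to get s.
5. Give the model p × N / (s × L), carrying the uncertainty in both fractions and resampling birds.

Until then, call N/L raw varicosity density and run a labelled sensitivity analysis. For illustration, assuming p of 0.5–1 and s of 0.7–1 gives about 0.5–1.4 times the raw value. If the model's behaviour changes across that span, you need the calibration.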